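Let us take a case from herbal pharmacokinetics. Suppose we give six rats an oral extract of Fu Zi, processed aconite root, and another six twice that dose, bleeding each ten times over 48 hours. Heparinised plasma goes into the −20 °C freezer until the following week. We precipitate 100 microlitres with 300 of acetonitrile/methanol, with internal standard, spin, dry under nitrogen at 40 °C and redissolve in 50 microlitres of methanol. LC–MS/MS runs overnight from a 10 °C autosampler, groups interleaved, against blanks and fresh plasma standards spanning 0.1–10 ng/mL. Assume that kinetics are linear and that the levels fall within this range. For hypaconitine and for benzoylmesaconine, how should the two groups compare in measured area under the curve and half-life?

Protein precipitation, frozen storage and fresh calibrators suit analytes that survive unchanged in plasma and solvent. Aconite alkaloids only partly meet that assumption. Hypaconitine is a diester, rat plasma is rich in esterases, and methanol can slowly attack its acetate group. Benzoylmesaconine is a more stable monoester, but could be gained from hydrolysis of mesaconitine in the extract-dosed animals' samples. Fresh standards would not correct for changes during storage.

To distort the comparison, however, the fraction converted would have to differ between groups or sampling times. Freezing and the cooled autosampler slow these reactions, and at nanomolar concentrations they should be first order. A hypothetical 20% loss would lower both areas by 20%, leaving their ratio and the terminal slopes intact. Any benzoylmesaconine formed from mesaconitine would also scale with dose. It could slightly alter that curve's shape, but equally in both groups, while interleaving spreads overnight drift between them.

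For both hypaconitine and benzoylmesaconine, the double dose should therefore give about twice the measured area under the curve and essentially the same half-life. Absolute concentrations would need a stability check, but the comparison stands.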